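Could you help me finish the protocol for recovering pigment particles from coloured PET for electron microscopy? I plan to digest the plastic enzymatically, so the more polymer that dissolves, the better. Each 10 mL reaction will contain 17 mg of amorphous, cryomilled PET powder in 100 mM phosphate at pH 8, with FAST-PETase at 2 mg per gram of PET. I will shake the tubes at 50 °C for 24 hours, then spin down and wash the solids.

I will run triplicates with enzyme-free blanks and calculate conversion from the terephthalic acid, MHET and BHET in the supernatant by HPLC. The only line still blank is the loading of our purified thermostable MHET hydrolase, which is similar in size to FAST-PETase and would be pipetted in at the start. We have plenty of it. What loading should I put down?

Your 17 mg of PET can release about 9 mM of aromatic products, and each tube holds only 34 µg of FAST-PETase to do it. Complete hydrolysis would produce about 18 mM of acid equivalents, which your phosphate should absorb while staying above pH 7, so I am not worried about the buffer.

The second enzyme mainly turns MHET, which has already dissolved, into terephthalic acid. That frees more pigment only insofar as MHET was inhibiting FAST-PETase. Some relief is plausible at millimolar concentrations, but once MHET is kept low, more hydrolase has little left to offer.

Having plenty makes it tempting to add a large excess anyway. However, FAST-PETase has to work on a limited area of plastic, and another protein may adsorb there and get in its way while cutting very little polymer, though results differ between labs on whether adding an MHET hydrolase slows PET breakdown. Any that sticks or aggregates over a day at 50 °C could also end up in the pellet you want to image. I cannot tell how sticky your hydrolase is, but I would not assume an excess is harmless.

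Your HPLC could make a high loading look better than it is. Turning MHET into terephthalic acid leaves the molar sum unchanged, so that step will not fool you. But PET also sheds soluble oligomers that fall outside your three peaks. If the hydrolase trims those into products you count, apparent conversion rises without any more plastic dissolving, and that gain could conceal slower attack on the powder. Enzyme-free blanks would not reveal this. The amount of solid left is closer to what you care about.

Put down 1 mg per gram of PET, which is 17 µg per tube, or roughly one hydrolase for every two FAST-PETase molecules. I am fairly confident that a modest loading is the right choice, though much less sure of the exact optimum. In the first run, include a triplicate with FAST-PETase alone and compare the washed, dried residues on a microbalance. If the pair leaves no less solid, leave the hydrolase out.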